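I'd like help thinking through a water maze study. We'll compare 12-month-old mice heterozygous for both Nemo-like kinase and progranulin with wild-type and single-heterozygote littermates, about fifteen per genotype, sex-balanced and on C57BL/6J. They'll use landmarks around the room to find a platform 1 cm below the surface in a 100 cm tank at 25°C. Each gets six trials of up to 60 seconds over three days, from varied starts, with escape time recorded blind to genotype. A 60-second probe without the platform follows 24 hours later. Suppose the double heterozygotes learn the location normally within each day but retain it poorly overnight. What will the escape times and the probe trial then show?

Let's start with what the maze assumes. It was developed for rats, and relies on an animal that sees distant landmarks, swims steadily and wants to escape. Mice float and chill more readily, but C57BL/6J mice are pigmented, capable spatial learners that generally still see adequately at twelve months. A 100 cm tank, 25°C water and one-minute trials suit them.

We might worry that progranulin deficiency damages the retina, or that the mutants swim slowly. But an impairment large enough to lengthen escape times should also show in each day's later trial, and we are supposing normal learning within the day. Neither problem would appear overnight and vanish after one swim, so neither explains a selective overnight loss. Swim speeds and a visible-platform test after the probe would document that.

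Next we count trials. Six over three days means two a day, which is light training for mice. That is likely to make the controls' probe preference modest and narrow the gap, though it would not reverse it. We can read the probe as a retention test provided wild types exceed chance, and if they don't on this schedule in your room, we need more trials per day.

Now we can draw the curves. All groups start alike on day one and improve on trial two. Wild types, and single heterozygotes if unaffected, carry much of that gain forward. Double heterozygotes trace a sawtooth, rebounding towards their starting times on trials three and five and improving again on four and six. Daily averages would blur this into apparently slower learning, so we compare trial two with three, and four with five. In the probe, after another overnight gap, we expect them to spend nearer the chance level of 25%, or 15 seconds, in the target quadrant, crossing the platform site less often and searching farther from it than controls.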